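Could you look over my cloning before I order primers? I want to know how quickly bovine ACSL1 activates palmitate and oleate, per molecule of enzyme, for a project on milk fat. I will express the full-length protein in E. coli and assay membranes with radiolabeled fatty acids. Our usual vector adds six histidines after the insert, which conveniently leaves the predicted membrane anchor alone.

Change the primers so that the histidines come first. Encode a start codon, His6, a short linker and all of ACSL1, anchor included, followed immediately by a stop codon.

The enzyme's small C-terminal domain has to close to form the active site, and extra residues probably obstruct it. In human ACSL6, a C-terminal tag can cost roughly ninety percent of the activity obtained with an N-terminal one. What remains still gives convincing curves, so your assay would not warn you.

Reports are mixed, and the bovine enzyme may behave differently, so test it yourself:

1. Express N-tagged, untagged and empty-vector versions in separate cultures. Add your original design if you need to interpret published C-tagged kinetics.
2. Measure enzyme with one anti-ACSL1 antibody, summing monomer and dimer.
3. Assay near 0.1 mM Triton X-100, titrate ATP within 1–20 mM, and consume under 20% of the substrate.
4. Subtract the empty-vector rate, divide by enzyme amount, and fit Vmax and Km.

Wherever tagged and untagged parameters differ, report the untagged ones.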